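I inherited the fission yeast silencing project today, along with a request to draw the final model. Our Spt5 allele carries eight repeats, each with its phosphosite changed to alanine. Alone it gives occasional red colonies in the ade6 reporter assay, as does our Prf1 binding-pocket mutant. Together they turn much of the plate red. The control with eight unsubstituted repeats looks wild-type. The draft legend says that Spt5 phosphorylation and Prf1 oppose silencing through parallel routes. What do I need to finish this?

Native Spt5 has eighteen repeats, so our double mutant is really a triple. Shortening can turn epistasis into strong synergy while doing nothing visible alone, which means that the clean control cannot reassure me. Even matching phosphosite single mutants at both lengths would not settle it.

I will put eighteen substituted repeats at the endogenous locus and score all eight combinations of length, site and Prf1 genotype. If the full-length double resembles the stronger single, that supports one pathway. If synergy persists, separate contributions become more plausible. The drawing waits until then.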